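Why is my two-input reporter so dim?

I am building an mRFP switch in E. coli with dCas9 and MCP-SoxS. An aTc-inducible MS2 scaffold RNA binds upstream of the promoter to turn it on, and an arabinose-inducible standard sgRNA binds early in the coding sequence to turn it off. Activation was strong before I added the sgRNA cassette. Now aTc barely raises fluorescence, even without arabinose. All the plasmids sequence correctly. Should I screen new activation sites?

Best answer: Keep your site, and rebuild the off guide on the same MS2 scaffold as the on guide, for example b2 with one 3′ hairpin. Plain sgRNA appears to capture dCas9 much better than scaffold RNA does. Even a little leak from your arabinose promoter could therefore displace the activator and block mRFP transcription, and a new activation site would fix neither problem.

The rebuilt guide will recruit SoxS, but it should still repress because it binds downstream of the promoter. Supply enough MCP-SoxS for both guides, and keep guide expression moderate and leak low. Shortening the sgRNA spacer is unlikely to rescue a gene that both guides target.

The affinity difference is inferred, and results vary between labs, so test your own switch. Measure fluorescence with neither inducer, each alone and both, and confirm that it still turns off. Repeat with a reporter lacking the repression site. If arabinose lowers activation there, reduce off-guide expression. If activation without arabinose is weak only when the site is present, suspect leak.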